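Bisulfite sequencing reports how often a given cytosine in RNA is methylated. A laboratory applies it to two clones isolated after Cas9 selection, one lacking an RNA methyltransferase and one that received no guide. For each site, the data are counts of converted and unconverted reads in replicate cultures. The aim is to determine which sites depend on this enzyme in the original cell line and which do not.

Begin with the reads. Methylated cytosines resist conversion, so the methylated fraction is m = unconverted/(unconverted + converted). Taking this ratio removes transcript abundance.

At each site, m depends on the enzyme level x. Set the parental level to 1 and call the control's level c. The enzyme's normal contribution is D = m(1) − m(0), whereas the experiment yields d = m(c) − m(0). Subtraction gives the part that is missed:

D − d = m(1) − m(c).

Treating d as D therefore assumes that c is near 1 or that the site is already saturated at c. Yet a selected clone can retain a band and grow normally with c far below 1. For a linear response, d = cD, so c = 0.1 leaves a tenth of the effect. For a threshold above c, d is zero. Easily saturated sites respond fully and make the experiment look sound. Replication cannot help, because every culture of the clone shares its c.

The procedure follows from this.

1. Measure c, on which everything else rests. Grow parental cells, several controls and the knockout together. Blot them beside parental lysate at full, half, quarter and eighth strength, with a loading marker.
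2. Keep controls with c near 1, and sequence the parent as well. Low clones can reveal sensitive sites but cannot exclude others.
3. Compute m for each site at comparable coverage.
4. Confirm several established sites with a targeted assay, since each has its own response curve.
5. Trace m(x) by restoring graded amounts of enzyme to the knockout, up to x = 1. This separates dosage from other clonal differences. Also deplete the enzyme acutely in the parent, allowing time for RNA turnover, because clones may have compensated.
6. State the dose tested. A null supports little dependence when c is near 1, known sites respond and depletion agrees. Otherwise, dependence at normal levels remains open.

The algebra is general, but the evidence that selected controls run low comes from a single line. Step 1 tells you whether yours do.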